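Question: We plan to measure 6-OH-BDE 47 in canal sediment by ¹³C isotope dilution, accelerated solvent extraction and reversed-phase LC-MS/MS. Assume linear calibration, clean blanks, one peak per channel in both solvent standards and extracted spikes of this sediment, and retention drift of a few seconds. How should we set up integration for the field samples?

Best answer: Whenever heat precedes identification, ask whether it could turn some of the target into something else that escapes counting. That happens with the related 6'-OH-BDE 100. Extraction enhances its conversion, and its label's, into an earlier-eluting isomer, so both peaks must be located from the label and summed in each channel.

Such conversion would give your extracted spikes a second peak in both channels. Yours pass through the whole procedure in the actual matrix and give only one, leaving nothing to add.

Use ordinary integration. Find the labeled peak, integrate the coeluting native peak if it shows the confirmation transition, and read their ratio against your calibration. Exclude any neighbouring peaks as usual.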